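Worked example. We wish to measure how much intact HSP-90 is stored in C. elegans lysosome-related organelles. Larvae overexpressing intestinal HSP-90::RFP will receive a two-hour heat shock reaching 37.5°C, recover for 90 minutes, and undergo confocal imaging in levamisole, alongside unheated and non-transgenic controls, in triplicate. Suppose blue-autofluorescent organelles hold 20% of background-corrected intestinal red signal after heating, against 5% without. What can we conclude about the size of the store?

A confocal microscope detects the RFP chromophore, whether or not HSP-90 is still attached. Lysosome-related organelles are acidic compartments connected to the cell's degradative pathways. Common red fluorescent proteins tolerate acid and resist proteases, so they can keep glowing for many hours after their fusion partner has been digested.

Would that matter here? Heating and recovery together last three and a half hours, which is ample for delivery and cleavage of a fusion protein. Intact HSP-90 held in storage and leftover RFP from destroyed HSP-90 would therefore give the same image. The non-transgenic worms correct for autofluorescence, and the unheated worms establish the baseline, but neither distinguishes these possibilities.

We can conclude that the organelles' share of red signal rose fourfold, from 5% to 20%. We cannot conclude that they store 20% of the HSP-90, and the intact amount could be close to zero. Even the fourfold rise is a change in proportion, which loss of cytoplasmic fluorescence could partly produce.

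To measure a store, isolate the organelles, treat them with protease with and without detergent to distinguish enclosed from surface-bound protein, and immunoblot for both HSP-90 and RFP. The fusion should run at roughly 110 kDa and free RFP at roughly 27 kDa. Quantify the protected full-length bands against input, correcting for organelle recovery. From the images alone, the size of the intact store remains unknown.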